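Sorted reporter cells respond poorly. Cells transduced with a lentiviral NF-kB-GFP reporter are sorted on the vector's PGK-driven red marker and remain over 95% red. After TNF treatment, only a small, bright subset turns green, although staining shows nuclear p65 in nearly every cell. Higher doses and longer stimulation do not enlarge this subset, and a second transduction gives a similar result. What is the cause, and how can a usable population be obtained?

Most likely, the reporter is inducible at only a minority of integration sites. PGK can stay active where chromatin suppresses the minimal NF-kB promoter, so sorting on red does not select working reporters. Nuclear p65 shows that signaling is intact.

The main alternative is loss of the repeated kB sites, either in the plasmid or during reverse transcription. To distinguish these, PCR and sequence the reporter cassette from the plasmid and from sorted responders and nonresponders. An intact cassette in nonresponders favors position effects, while deletions point to recombination.

Either way, sort on the response itself:

- Stimulate with 10 to 20 ng/mL TNF for 16 to 24 hours and collect red, GFP-bright cells, ideally at least 50,000 to preserve diversity.
- Rest them without TNF for 7 to 10 days, until GFP fades.
- Sort red, GFP-negative cells to remove constitutive expressers.
- Expand, confirm a TNF dose response and freeze early vials, since silencing can return.

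If the pool drifts, screen 20 to 30 clones and keep two or three with low background and strong induction. If the plasmid has deletions, remake the virus from a verified clone grown in Stbl3 at 30°C. For persistent silencing, use an insulated transposon reporter or a safe-harbor knock-in.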